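Axon tracing is used to sort developing cortical neurons by where they project. Small injections aimed at descending axons miss the earliest-born neurons, so assigning all unlabelled cells to the other class can invert the apparent birth order. More animals would only repeat the error, as with any method that consistently misses part of its target.

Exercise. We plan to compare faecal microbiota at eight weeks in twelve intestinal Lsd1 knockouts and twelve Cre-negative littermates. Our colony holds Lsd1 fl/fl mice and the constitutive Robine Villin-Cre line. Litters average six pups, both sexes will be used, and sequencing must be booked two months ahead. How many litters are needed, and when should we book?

Solution. Crossing Cre-positive fl/+ mice to fl/fl gives a quarter knockouts and a quarter Cre-negative fl/fl controls, so about 48 pups, or eight litters, are needed on average.

That calculation assumes that the knockouts are complete. Cre can miss crypts as the tracer misses neurons, and those crypts could also secrete enough to keep the microbiota nearly normal. Extra litters wouldn't remove this bias towards no effect.

The Robine line can leave 10-40% of epithelium expressing LSD1, with outwardly healthy mice. Another Villin-Cre, JAX 021504, deletes completely and causes poor weight gain and diarrhea. Spared patches probably explain the difference, but the picture across labs is mixed and needs a local check.

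So schedule the import of JAX 021504, two generations of crossing and a pilot first. Stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts. Once LSD1-positive crypts prove nearly absent, set up the eight litters with a few spare, book sequencing, and reserve endpoint tissue for another count.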